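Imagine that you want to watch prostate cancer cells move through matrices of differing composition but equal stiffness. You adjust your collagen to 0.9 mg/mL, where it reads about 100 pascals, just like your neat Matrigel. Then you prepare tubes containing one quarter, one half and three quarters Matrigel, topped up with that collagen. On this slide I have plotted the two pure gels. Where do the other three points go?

A flat line is tempting. Draw it level to one quarter, then sagging below both ends at one half and three quarters. You have diluted both networks, and halving collagen makes it around four to eight times softer. Fibrils become sparse and poorly connected, and thinned Matrigel cannot make up the difference. Cells in those gels meet altered mechanics along with altered ligands.

This shape rests on limited evidence, so put every mixture on the rheometer, in triplicate, before calling your series matched.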